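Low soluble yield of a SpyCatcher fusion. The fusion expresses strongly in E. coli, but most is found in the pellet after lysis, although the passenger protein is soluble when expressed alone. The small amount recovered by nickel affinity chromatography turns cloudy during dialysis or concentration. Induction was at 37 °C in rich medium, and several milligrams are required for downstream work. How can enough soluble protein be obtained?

The likeliest cause is that expression at 37 °C outruns folding. Grow to an OD600 of about 0.6, cool to 18 °C, and induce overnight with 0.1 mM IPTG. Compare soluble and pellet fractions from small cultures first, then scale the best condition to 2 to 4 litres.

The clouding suggests an additional buffer problem. Lyse and purify in 50 mM Tris, 300 to 500 mM NaCl and 10% glycerol, at least one pH unit from the fusion's calculated pI, with 0.5 mM TCEP if there are free cysteines. Leached nickel can aggregate His-tagged proteins, so add 1 mM EDTA after elution, unless the passenger needs metal, and desalt promptly. Test aliquots overnight with different pH values, salt levels and 50 mM each of arginine and glutamate. Concentrate in short spins, mixing between them, and stop at the lowest usable concentration.

If the protein remains insoluble after cold induction, the fusion junction is probably at fault. Move SpyCatcher to the other terminus with a flexible linker of 10 to 15 residues, or add a cleavable MBP or SUMO tag.

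Since the passenger is soluble alone, a good fallback is to give it the small SpyTag and put SpyCatcher on its partner, if the downstream design allows. Try that before refolding from the pellet.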